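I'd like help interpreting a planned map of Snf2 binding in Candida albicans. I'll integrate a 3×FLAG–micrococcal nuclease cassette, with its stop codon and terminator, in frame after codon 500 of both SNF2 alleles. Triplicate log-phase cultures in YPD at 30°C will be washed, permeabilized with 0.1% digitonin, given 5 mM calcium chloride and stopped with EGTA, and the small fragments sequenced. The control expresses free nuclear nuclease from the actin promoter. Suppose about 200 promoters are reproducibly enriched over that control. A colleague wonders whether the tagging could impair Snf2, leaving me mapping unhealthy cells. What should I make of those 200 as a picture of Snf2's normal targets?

You should not treat those 200 promoters as Snf2's normal targets. Your colleague is right, because this construct truncates the protein.

Snf2 is roughly 1,700 residues long. A cassette carrying a stop codon and terminator after codon 500 removes everything downstream, including the ATPase domain and bromodomain. With both alleles altered, the cells have no Snf2 remodelling activity. Expect them to resemble a snf2 deletion mutant, with poor growth and altered chromatin and transcription.

The remaining fragment might still reach some real targets through partner proteins, but it could also miss many and cut at other accessible sites. Triplicates will reproduce those errors faithfully. The free nuclease control cannot correct them, particularly if that strain has intact SNF2 and therefore different chromatin.

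Move the cassette to just after the last sense codon, replacing the native stop. Confirm a full-length fusion by anti-FLAG western blot, check that growth and filamentation match the parent strain, and then do the mapping.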